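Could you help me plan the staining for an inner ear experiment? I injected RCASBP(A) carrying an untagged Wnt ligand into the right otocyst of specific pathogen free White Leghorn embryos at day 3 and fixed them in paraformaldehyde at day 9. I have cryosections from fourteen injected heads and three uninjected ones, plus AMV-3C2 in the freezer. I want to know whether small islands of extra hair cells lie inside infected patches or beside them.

Map those patches by the subgroup A envelope protein, gp85. AMV-3C2 detects p19 Gag, which endogenous proviruses commonly make even in certified embryos, sometimes in tiny patches resembling clones. Expression varies among flockmates, so three negative heads would not clear your fourteen. Nor would a blank left ear. The endogenous loci belong to subgroup E, which lets envelope distinguish them from your vector.

1. Obtain chicken polyclonal antiserum specific to subgroup A. Published support is thin, so titrate it on known infected and uninjected sections, starting at 1:5000.
2. Incubate overnight at 4°C and detect with fluorescent anti-chicken IgY. Include a secondary-only slide, because embryos contain their own IgY.
3. Stain about every fifth section of your uninjected heads for Gag. Any positive region makes an ideal control and should be envelope-negative.
4. If the antiserum is unavailable or fails, use an in situ probe against the subgroup-specific regions of gp85.

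Score the hair cell islands against the envelope signal, and check Wnt expression separately, since infection does not guarantee it.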